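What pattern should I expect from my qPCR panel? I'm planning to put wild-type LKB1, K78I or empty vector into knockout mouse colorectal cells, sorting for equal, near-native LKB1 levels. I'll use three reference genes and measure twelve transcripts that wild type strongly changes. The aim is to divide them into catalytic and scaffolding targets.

Best answer. Most people would ask about unequal expression, but your sorting covers that.

I would look at the condition you're treating as "off" on the strength of its description. Such controls can retain enough function to give much of the full response. A tetracycline-controlled gene switch moved from E. coli into Pseudomonas putida can run almost fully without inducer, possibly from a repressor shortage, so comparing "off" with "on" reveals little.

Your off condition is K78I. Any transcript satisfied by weak catalysis will look rescued and land wrongly in your scaffolding column.

Expect much of the panel to resemble wild type. K78I is widely called kinase-dead, but reportedly has roughly 10% activity, and that is probably sufficient for this expression program. Add D194A, which is inactive and transcriptionally resembles the knockout, at the same protein level. For each gene, calculate (mutant − empty vector)/(wild type − empty vector) using log expression. A high value for K78I with a low one for D194A suggests a small catalytic requirement. Reserve "kinase-independent" for genes that both alleles restore.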